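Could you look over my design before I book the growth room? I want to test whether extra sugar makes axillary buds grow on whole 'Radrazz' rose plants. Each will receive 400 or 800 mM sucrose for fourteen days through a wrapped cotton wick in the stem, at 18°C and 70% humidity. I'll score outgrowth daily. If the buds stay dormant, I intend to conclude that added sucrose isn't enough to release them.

Change the feeding route first. At both doses, evaporation makes sucrose crystallize along the wick despite the wrapping. Whether that reduces delivery, and by how much, is unsettled, but it would make dormant buds hard to interpret.

Use the rachis, the central stalk of the leaf at your target node:

1. Support a 1.5 mL reservoir beside the leaf.
2. Remove all but the two leaflets closest to the stem, and submerge the cut rachis tip at once.
3. Keep it covered with solution. After a week, trim off 0.5 cm and reimmerse it.
4. Feed mannitol controls the same way. A 300 mM solution is workable, though it matches neither dose osmotically.
5. Supply about 3% of the sucrose as ¹³C-sucrose. On days four and eight, compare stem enrichment with that of plants given water by rachis. Sample buds too if you want to claim import.

Sucrose does reach the stem this way, although it isn't proven to deliver more than a wick. Accept a negative result only once the label confirms arrival.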